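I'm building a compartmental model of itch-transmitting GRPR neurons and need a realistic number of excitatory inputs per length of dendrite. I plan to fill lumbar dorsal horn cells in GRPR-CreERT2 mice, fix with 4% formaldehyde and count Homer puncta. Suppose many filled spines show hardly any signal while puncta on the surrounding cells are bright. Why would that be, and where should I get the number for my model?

Expect that pattern. Homer staining is very weak at many excitatory synapses on these neurons and barely detectable at some, while synapses nearby are typically brighter. A model based on Homer counts would probably receive too little excitation.

Nobody has established the reason. In situ hybridisation shows no less Homer1 mRNA than in neighbouring excitatory neurons. The synapses might hold little Homer protein, or the antibody's epitope might be masked, but neither has been shown.

You can proceed without settling this. The change that matters most is to count Cre-dependent PSD95-tagRFP, which labels most spines, including sites with almost no visible Homer.

1. Co-inject AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and AAV8.flex.GFP (2.58 × 10⁸ gene copies) intraspinally, in 300 nl per site. Prepare control mice with the fill alone.
2. Four to five days later, give one or two intraperitoneal doses of 3 mg tamoxifen.
3. Wait two weeks, fix, and stain sections for glutamatergic boutons.
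4. Choose dendrites that express both constructs. Some express only one, and a green dendrite without the tag would appear to have no inputs.
5. Hide the bouton channel and mark tagRFP puncta within filled spines and shafts.
6. Reveal the boutons, confirm that the puncta face them, and divide the confirmed count by the traced dendritic length.
7. Compare spine density with the fill-only controls, because overexpressed PSD95 could itself change synapses.

Counts from the tag have yet to be compared with Homer counts, so there is no conversion factor for rescuing an antibody-based estimate. A clear Homer punctum opposite a bouton still supports that particular synapse, but your model needs the total. Set its input density from the bouton-confirmed tagRFP counts.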